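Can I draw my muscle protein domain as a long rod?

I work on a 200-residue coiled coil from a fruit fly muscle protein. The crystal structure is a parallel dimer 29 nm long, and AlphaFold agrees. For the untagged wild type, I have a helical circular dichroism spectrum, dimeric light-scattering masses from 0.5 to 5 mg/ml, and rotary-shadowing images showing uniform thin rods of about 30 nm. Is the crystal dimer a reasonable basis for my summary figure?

A figure drawn too quickly from a coiled-coil crystal can show a molecule at double its real length. That happens when the free chains turn back on themselves and pair into a stubby bundle of four helices. Light scattering still reports two chains, and AlphaFold may prefer the same extended packing as the crystal. If those were your only data, I would ask for size-exclusion-coupled small-angle X-ray scattering to establish length and width.

However, you have already seen the wild-type molecule outside the lattice, and it is about 30 nm long. Two hundred residues at 0.15 nm each come to 30 nm, whereas a hairpin dimer would be around 15 nm. Rotary shadowing easily separates those lengths. Your steady dimeric mass also argues against the rods being several compact dimers joined end to end.

So yes, draw the extended dimer from your coordinates. Add a scale bar, and cite the micrographs for its length and the light scattering for its stoichiometry. You need no further experiment for this figure.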